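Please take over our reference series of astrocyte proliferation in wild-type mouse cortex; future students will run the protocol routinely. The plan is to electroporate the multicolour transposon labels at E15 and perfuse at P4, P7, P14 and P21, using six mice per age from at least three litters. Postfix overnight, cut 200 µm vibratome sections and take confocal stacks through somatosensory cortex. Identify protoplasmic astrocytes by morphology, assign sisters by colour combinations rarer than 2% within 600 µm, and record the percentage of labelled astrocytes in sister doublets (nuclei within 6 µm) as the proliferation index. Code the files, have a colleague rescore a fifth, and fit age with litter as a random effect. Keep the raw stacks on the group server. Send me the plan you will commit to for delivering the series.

A doublet tells us that two related astrocytes lie close together at fixation, but it does not tell us when they divided. Its frequency depends on both how often pairs form and how long they stay together. If division stopped entirely after P7 and some sisters remained apposed, we would still record apparent proliferation at P14 and P21. Conversely, cortical expansion and migration could separate sisters and lower the index without any change in division rate. Because these movements vary with age, the error could shape the whole curve, and rescoring would simply reproduce it.

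Mistaken sister assignment worries me less. A rare colour match across 600 µm can occur by chance, but a match between nuclei within 6 µm is much more convincing. Integrated transposons avoid the dilution that affects ordinary plasmids. Sectioning will split a few pairs, although that loss should be small in 200 µm slices. Morphology is less distinctive at P4, but the stored stacks allow doubtful cells to be reviewed. Labelling at E15 samples only part of the astrocyte population, which is acceptable for a consistently defined reference.

What is missing is evidence that dates the divisions. Ki67 would identify cycling cells but could miss sisters that have just left the cycle. EdU marks recent DNA synthesis and remains in the daughters, so it can show whether doublets are actually new.

I will keep your ages, animals, imaging and analysis, with one addition: an EdU pulse 24 hours before each perfusion, detected in far red after the colour stacks are acquired, since click chemistry can quench fluorescent proteins. The EdU-positive fraction of labelled astrocytes will be the proliferation index, with doublet frequency and its EdU-positive share reported alongside. Future students can use doublets alone only if the two measures agree across ages. I am fairly confident that doublets risk overstating late proliferation, though I cannot predict by how much.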